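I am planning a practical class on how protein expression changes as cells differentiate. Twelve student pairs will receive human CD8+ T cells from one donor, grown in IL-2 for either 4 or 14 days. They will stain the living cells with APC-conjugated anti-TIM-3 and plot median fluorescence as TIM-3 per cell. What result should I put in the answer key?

Your axis describes the entire cell, while your reagent is stopped at its boundary. Whenever something must cross a barrier to act, a small response may mean only that little got through. Biochemists see a greasy inhibitor lose apparent potency when its target is set in different lipids, possibly because it enters that membrane less readily, although the target is present and active.

For your students, living membranes will keep the antibody away from any internal TIM-3. That alone doesn't predict a trend, but late effectors in this system do store much of the protein inside. Expect dimmer cells on day 14, and a class that concludes that expression has been turned down.

The key should say that surface TIM-3 can fall while total TIM-3 rises. Few donors underlie that pattern, so rehearse with yours and check the total by immunoblot. Then give each pair two tubes per age. Have them surface-stain both, fix for 15 minutes in 2% paraformaldehyde, permeabilise, block with serum, and restain only one. After subtracting matched backgrounds, they should draw two plots, labelled "surface" and "total".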